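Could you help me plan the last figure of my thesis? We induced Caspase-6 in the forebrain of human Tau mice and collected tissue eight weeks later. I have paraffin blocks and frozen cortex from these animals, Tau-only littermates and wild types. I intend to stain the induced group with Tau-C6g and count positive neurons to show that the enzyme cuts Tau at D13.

A quick count could report cleavage where there is none, because Tau-C6g labels paraffin brain even from mice without its epitope. Build the figure around a denaturing immunoblot.

First, extract cortex from all three groups in RIPA containing protease and phosphatase inhibitors.

Next, make your standard by incubating 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C. For a brain control, heat Tau-only lysate for five minutes at 95°C, spin, acetone-precipitate the supernatant, and digest 100 µg likewise in caspase buffer. Reserve undigested portions.

Then blot these alongside 20 µg per mouse, using a light-chain-specific secondary and a Tau-C6g dilution that ignores intact Tau. Companion blots should show the digests losing Tau12 reactivity but keeping total Tau.

Cleavage requires a Tau-sized band that wild types and undigested recombinant Tau lack. Implicating Caspase-6 also requires a rise over Tau-only littermates. Describe an absent band as inconclusive, especially if the brain digest is blank too. This blot has yet to prove that it detects cleavage occurring in vivo.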